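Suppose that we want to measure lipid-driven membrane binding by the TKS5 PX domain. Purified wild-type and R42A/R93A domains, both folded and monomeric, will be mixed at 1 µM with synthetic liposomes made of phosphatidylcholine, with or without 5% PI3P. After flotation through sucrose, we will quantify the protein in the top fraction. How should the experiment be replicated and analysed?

The analysis will assign the whole effect of two substitutions to one activity. That inflates the activity's importance whenever the altered residues also support something else that contributes to the measurement.

In cells, this pair does exactly that. R42A removes detectable lipid binding while barely reducing endosomal recruitment, and R93A largely spares lipid binding while abolishing both recruitment and association with the protein MT1-MMP. For the second defect to mislead us, however, there must be a partner to lose. These tubes contain no other protein, so a difference in flotation reflects binding to lipids.

Use the double mutant as planned. Run both proteins side by side on three independent liposome preparations, and express floated protein as a fraction of input. Subtract each protein's value without PI3P, compare within preparations, and report the difference as lost PI3P binding.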